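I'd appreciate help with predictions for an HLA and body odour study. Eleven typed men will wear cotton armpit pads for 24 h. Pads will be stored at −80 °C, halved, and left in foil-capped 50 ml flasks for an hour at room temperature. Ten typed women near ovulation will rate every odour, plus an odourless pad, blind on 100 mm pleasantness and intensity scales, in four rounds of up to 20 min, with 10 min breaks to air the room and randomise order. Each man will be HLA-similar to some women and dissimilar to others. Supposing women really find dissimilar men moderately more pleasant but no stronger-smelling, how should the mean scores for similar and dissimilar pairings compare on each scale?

Each woman will sniff twelve flasks over four rounds, so some olfactory adaptation and loss of volatiles are likely, and later ratings may drift, especially for intensity. To distort your comparison, though, that drift would have to fall more heavily on similar or on dissimilar pairings. Randomised order spreads it across both, and each man's odour serves in both categories, so a sample that fades quickly affects both means. Twenty minutes also allows over a minute per flask, with further recovery in the breaks. Drift should add a little noise without favouring either category.

On your supposition, mean pleasantness should be moderately higher for dissimilar pairings, while mean intensity should be about equal for the two. Both should smell stronger than the odourless pad. Average the rounds for each pairing and compare categories in a model that accounts for donor and rater. With eleven men and ten women, the pleasantness difference will have a fairly wide confidence interval and could miss significance, but its expected direction is clear.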